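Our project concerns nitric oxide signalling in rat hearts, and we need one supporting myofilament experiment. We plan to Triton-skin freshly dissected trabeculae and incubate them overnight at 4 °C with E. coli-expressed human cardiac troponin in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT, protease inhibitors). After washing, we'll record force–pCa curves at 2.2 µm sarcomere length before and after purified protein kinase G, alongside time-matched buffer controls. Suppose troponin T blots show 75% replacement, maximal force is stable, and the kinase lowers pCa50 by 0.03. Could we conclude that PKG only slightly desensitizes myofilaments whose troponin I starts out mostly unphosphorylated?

Your pCa50 shift measures the effect of whatever phosphate PKG adds between the two curves. It would be small if phosphorylation had little effect, but also if little phosphate were added because the sites were already occupied or the kinase was working poorly.

Rundown is an unlikely explanation, given stable maximal force and time-matched controls, and fixing sarcomere length takes care of length-dependent activation. The remaining 25% of native troponin could dilute the response, but with roughly proportional scaling, full replacement would only raise 0.03 to 0.04. That is still well below the 0.1 to 0.2 typical of substantial phosphorylation at troponin I Ser23/24.

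The starting state is harder to defend. Troponin from E. coli is unphosphorylated when you add it, but it then spends a night with MgATP and freshly skinned tissue. Triton removes membranes and most soluble enzymes, yet some kinase activity, including anchored PKA, can remain on the myofilaments. PKA needs no calcium, so EGTA will not stop it, and neither will protease inhibitors. Cold slows the reaction and retained phosphatases may oppose it, so I cannot say how far it would go, but many hours could allow considerable phosphorylation of the very serines PKG targets. Your troponin T blot would look identical, maximal force would be preserved, and the buffer controls would share the same altered baseline. Weak PKG activity would also pass all of those checks.

So you could not draw that conclusion yet, because there is a real risk that the small shift reflects little new phosphorylation. Run a Phos-tag troponin I blot on matched trabeculae taken after exchange and washing, and after PKG, with the recombinant stock as the unphosphorylated reference. Your interpretation holds only if troponin I is still mostly unphosphorylated after exchange and becomes substantially phosphorylated with PKG.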